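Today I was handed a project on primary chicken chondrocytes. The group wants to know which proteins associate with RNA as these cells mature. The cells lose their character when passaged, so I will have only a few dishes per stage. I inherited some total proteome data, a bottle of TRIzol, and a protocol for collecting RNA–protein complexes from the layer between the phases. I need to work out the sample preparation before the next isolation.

Most people would reach for the 254 nm lamp. It would move plenty of RNA to the interphase, but that takes only a few links per transcript, and I would lose most of the protein. I cannot compensate with more cells, so I will try dilute formaldehyde, which should recover much more.

My conditions will be 0.1% in PBS for 10 minutes at room temperature, then 125 mM glycine for 5 minutes. I will keep the interphase through three extractions, bring it down with methanol, and give it 20 minutes at 95 °C in SDS buffer. Once cooled, it gets RNase A/T1 overnight. I will then split the phases again and precipitate from the organic one.

I am borrowing from a small HEK293T marker panel, so chicken cells need their own check. I will load equal fractions of formaldehyde, UV, uncrosslinked and no-RNase material, hoping for stronger, RNase-dependent SRSF1 with no actin or histone H3.

Cartilage cells make abundant glycoproteins, which I must filter out. Fixation may also catch indirect partners, so I will save the lamp for confirming my best candidates.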